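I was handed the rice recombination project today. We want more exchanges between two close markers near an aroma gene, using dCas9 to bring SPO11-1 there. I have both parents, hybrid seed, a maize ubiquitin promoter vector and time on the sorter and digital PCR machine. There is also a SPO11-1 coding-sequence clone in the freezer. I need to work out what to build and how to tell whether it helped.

The freezer clone is tempting because it is short, but it lacks introns. With this promoter in rice, I should expect that version to leave a spo11-1 null sterile, which gives me no reason to expect extra crossovers. I will clone the genomic gene.

How will I know mine works? Fertile hybrids prove nothing, because they have their own SPO11-1. I need seeds from a mutant heterozygote so I can transform callus, pick homozygous null regenerants and score seed set against dCas9 alone. I will also blot anthers, in case cleaved SPO11-1 explains the rescue. Only then will I screen hybrid events for protein, individual guides and binding.

Could the assay fool me? False recombinants may be as common as genuine ones, so I will process blended pollen from the parents alongside both hybrids. Calling the recombinant fractions B for blend, T for transgenic and W for wild type, I want (T − B)/(W − B), with error from all three.

Other groups have had mixed success. I will believe an increase once it recurs in heterozygous offspring compared with fusion-carrying siblings lacking guides.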